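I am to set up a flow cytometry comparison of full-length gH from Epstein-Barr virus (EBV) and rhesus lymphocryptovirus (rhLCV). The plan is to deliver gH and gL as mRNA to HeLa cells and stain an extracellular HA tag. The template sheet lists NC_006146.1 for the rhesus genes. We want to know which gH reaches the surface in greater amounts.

The accession on the sheet is what catches my eye. NC_006146.1 encodes a gH that departs from PX501811, the infectious clone of the same strain, near residue 614. It is one residue longer there, with five residues replacing four that include a cysteine. Templates verified against the sheet would all pass.

That version is said to express very poorly from mammalian constructs compared with the clone's. Whether this carries over to full-length protein made from mRNA in HeLa cells is unsettled, but I have no grounds to treat my format as protection. On the cytometer, making little protein could look just like transporting it badly.

I'll translate the template and inspect that region against PX501811. If the template already exists with the RefSeq segment, my first move is to replace only that segment and run both, with identical untranslated regions, tag and gL dose. Staining permeabilised cells will show total protein too. For the comparison with EBV, I am specifying the PX501811 version.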